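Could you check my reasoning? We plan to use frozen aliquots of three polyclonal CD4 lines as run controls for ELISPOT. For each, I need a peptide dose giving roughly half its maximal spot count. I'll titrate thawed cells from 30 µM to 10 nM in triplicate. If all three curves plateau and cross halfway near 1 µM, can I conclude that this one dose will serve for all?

Your curves each combine many clones, and a combined figure can conceal what a subgroup does. A painkiller's effect in male mice, for example, shrinks when averaged with females that don't show the behaviour being tested. With polyclonal lines, a few high-avidity clones can add a low-dose tail while scarcely shifting the midpoint, so lines with equal EC50s may differ in their most sensitive cells.

Yours may well differ in that way. But this misleads only someone drawing conclusions about those cells, and you want the dose that produces half the total spots. Any sensitive clones are already counted in that total.

So yes, you can. Run the series as planned, read off the EC50s, and use 1 µM if they agree.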